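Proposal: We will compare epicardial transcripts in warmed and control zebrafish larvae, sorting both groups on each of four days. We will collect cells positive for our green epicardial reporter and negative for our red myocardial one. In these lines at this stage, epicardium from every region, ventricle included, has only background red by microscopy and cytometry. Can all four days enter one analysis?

Review: Batch effects are the obvious concern, but sorting both groups daily keeps day separate from treatment.

I also considered the outright exclusion of anything red. A veto like this distorts a sample if an atypical group of true positives trips it, as when real drug binding sites are dismissed because excess drug fails to block their labelling. In tcf21:NLS-EGFP; myl7:mCherry-CAAX hearts at 96 hours, some ventricular epicardium is dimly red. Excluding it probably tilts the sample towards the outflow tract, so there the double positives should be imaged and retained.

Such a bias requires epicardial cells with myocardial signal, and yours have none, even on the ventricle. The strict gate is therefore appropriate. Sort as proposed, and analyse all eight samples together, with terms for treatment and sorting day.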